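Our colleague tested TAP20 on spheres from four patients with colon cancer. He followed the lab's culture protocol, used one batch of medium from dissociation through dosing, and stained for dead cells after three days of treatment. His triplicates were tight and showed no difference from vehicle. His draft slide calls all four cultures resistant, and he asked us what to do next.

Most people would next remove glutamine, assuming the spheres were too well fed. Yet dense spheres generate their own internal shortage, and GCN2 inhibition has been linked to both death and survival under glutamine starvation. That experiment is exploratory and cannot settle resistance.

The more pressing issue is that his medium still contained the Y-27632 used after dissociation. It can eliminate the drug's core killing, and tight triplicates cannot reveal a bias they all share.

He should rinse three-day-old compact spheres and repeat TAP20 and vehicle in rich medium, both with and without Y-27632. The two vehicle groups should remain similarly healthy and compact. After 72 hours, he should compare background-corrected core staining within each pair. A response that emerges only after removal means it was masked.

Cultures lacking functional TP53 may survive regardless, so he needs genotypes and a responsive wild-type control. For remaining negatives, suppression of starvation-induced ATF4 will show whether the drug is active.

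This interference is not widely confirmed and other labs' findings vary, so he must check it directly. Meanwhile, the slide should say that sensitivity is undetermined because Y-27632 was present.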